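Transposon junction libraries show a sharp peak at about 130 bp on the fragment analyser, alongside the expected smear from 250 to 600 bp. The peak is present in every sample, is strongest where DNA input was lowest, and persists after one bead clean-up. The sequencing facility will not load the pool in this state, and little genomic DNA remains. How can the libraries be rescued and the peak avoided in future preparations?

The peak is almost certainly adapter dimer, which forms most readily when DNA is scarce, and the libraries can be rescued without more genomic DNA.

Pool them according to their molarity in the 250 to 600 bp region, keeping half of each in reserve. Bring the pool to 50 µL, add 40 µL of beads (0.8×), wash twice with fresh 80% ethanol and elute in about 20 µL. Rerun the analyser and repeat if needed, aiming for dimer below about 0.5% or the facility's limit. Avoid going much below 0.7×, which loses shorter junction fragments.

If the peak persists, cut 250 to 600 bp from a 2% agarose gel or use a Pippin. Should the yield be too low, run four to six PCR cycles with the outer P5 and P7 primers and clean again. Do this only after size selection, since dimer amplifies preferentially.

In future preparations, dilute the adapter five- to tenfold for low inputs, add it separately from the ligase mix, and do a 0.8× clean-up before PCR. Use a hot-start polymerase, nested transposon primers and as few cycles as possible. Include a no-DNA control through ligation and a water-only PCR. A peak in the first alone confirms adapter dimer, while a peak in both points to primer dimer or contamination, calling for less primer or fresh reagents.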